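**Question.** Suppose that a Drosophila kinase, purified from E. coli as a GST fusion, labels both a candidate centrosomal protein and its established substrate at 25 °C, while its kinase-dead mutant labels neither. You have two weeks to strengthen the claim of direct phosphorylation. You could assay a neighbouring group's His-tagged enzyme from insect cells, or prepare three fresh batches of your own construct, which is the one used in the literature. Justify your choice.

**Model answer.** So far, a single altered form speaks for the natural protein. Appended domains can obstruct normal contacts or offer additional ones, and a control detects this only if it depends on the contact affected. Thus fission yeast with fluorescently tagged spindle motors can grow and make spores normally, while building faulty spindles in the first meiotic division.

The established substrate gives similarly narrow reassurance, and the candidate could be a false positive. There is a precedent in VRK1, whose GST-fusion preparation can, for unexplained reasons, phosphorylate a protein that the cleaved enzyme does not, while acting normally otherwise. One kinase cannot tell us how common this is, but it warrants a check. Fresh batches and published work would share any such artefact, and inactivating the kinase removes real and artefactual signals alike.

I would therefore take the His-tagged enzyme and run it beside the fusion on both substrates, matching molar concentrations, times and exposures. Within the linear range, I would divide each background-corrected candidate signal by the established substrate's. Similar ratios would support direct phosphorylation in vitro. If only the candidate signal were missing, either host or tag could be responsible, so I would compare cleaved and mock-treated halves of my own preparation before crediting the kinase.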